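Can you predict an experiment from the name of its inhibitor? Potassium iodide is called a hydrogen peroxide scavenger, so you might expect it to leave superoxide alone. Applied repeatedly to Arabidopsis buds, it increases superoxide staining in the petals. Nobody knows how, and altered cell shapes cannot be pinned on either oxidant.

Smad6 is called a BMP inhibitor, so in sea urchin embryos it should expand the ciliated band only on the side that BMP controls. At higher doses the band's identity spreads all round, probably because the related Nodal pathway is blocked too. The mechanisms differ, but both predictions omit a second affected process.

Now make a prediction yourself.

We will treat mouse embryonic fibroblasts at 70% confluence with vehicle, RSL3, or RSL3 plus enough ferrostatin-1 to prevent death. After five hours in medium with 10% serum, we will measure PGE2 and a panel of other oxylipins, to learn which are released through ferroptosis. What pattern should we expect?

The solution depends on seeing that this plan, too, takes a reagent at its name. If the reagent also slows something else that raises the readout, its effect will exceed its target's contribution. Beside ferroptosis, as Nodal lies beside BMP, lies the prostaglandin synthesis of healthy cells. Ferrostatin-1 can lower it, possibly because it relies on lipid peroxides.

Expect PGE2 to rise with RSL3 and fall with co-treatment, but that pattern need not mean dependence. For illustration, induction might turn 100 units into 500, and a general fivefold suppression return them to 100.

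Add ferrostatin-1 alone to separate the possibilities. A value near 100 would support true rescue, whereas 20 would show the fivefold induction persisting. Other oxylipins may exceed vehicle simply because dying cells no longer consume the medium's supply, though how much this matters within five hours is uncertain. Incubate cell-free medium in parallel, and reserve the word "released" for those above both it and vehicle.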